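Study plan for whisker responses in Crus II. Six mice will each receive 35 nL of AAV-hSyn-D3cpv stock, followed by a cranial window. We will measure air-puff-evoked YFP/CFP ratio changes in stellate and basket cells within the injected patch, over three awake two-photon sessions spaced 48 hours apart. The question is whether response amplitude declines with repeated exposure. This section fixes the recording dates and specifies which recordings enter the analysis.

Interneurons labelled this way become bright within three or four days, but stay usable only until roughly day 6, or day 12 with mannitol. Waiting the conventional three weeks would risk recording dying cells or none, and deterioration could pass for habituation.

We will give intraperitoneal mannitol (15%, 30 mL/kg) 15 minutes before injection on day 0 and adopt day 10 as our deadline. The latest start is deadline − (sessions − 1) × spacing, or 10 − 2 × 2 = day 6. We will record on days 5, 7 and 9. Handling will precede surgery, and mice that have recovered will have head-fixation training and mapping on days 3–4.

Because support for these dates is limited, a pilot will follow identified cells every two to three days from day 3. The final deadline will fall two to three days before the first axonal beading, swelling or disappearance.

Stacks at each session and on day 12 will identify recordings made shortly before damage. We will estimate the amplitude trend with and without those recordings, regardless of brightness or resting ratio.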